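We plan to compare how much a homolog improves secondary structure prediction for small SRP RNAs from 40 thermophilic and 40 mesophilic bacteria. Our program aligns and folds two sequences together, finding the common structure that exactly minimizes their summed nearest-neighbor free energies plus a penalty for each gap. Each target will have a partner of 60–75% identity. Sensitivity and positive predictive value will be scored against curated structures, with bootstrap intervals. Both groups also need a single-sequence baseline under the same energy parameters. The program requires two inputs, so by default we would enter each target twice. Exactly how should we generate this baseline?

I need a baseline that removes the homolog's information while keeping the energy model fixed. My question is whether entering a sequence twice really gives its single-sequence minimum free energy structure.

Let that minimum be E. In any joint solution, each copy adopts a structure with energy at least E, and the gap penalties add something nonnegative, so the total cannot fall below 2E. Aligning the copies position by position and giving both the optimal structure costs no gaps and achieves exactly 2E. Since the program minimizes exactly, it must reach that score, and it can do so only if both copies are in a minimum free energy structure. With a positive gap penalty, a shifted alignment cannot even tie.

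Does doubling the energy distort anything? It would if I were calculating pair probabilities or sampling structures, because doubling energies squares the Boltzmann weights and sharpens the ensemble. But I am scoring one optimal structure, and multiplying every energy by two leaves the ranking unchanged. A covariation reward or a term trained on divergent sequences might also misbehave with identical inputs, but the stated objective contains neither. Equally optimal structures may exist, though that ambiguity belongs to any single-sequence folder too.

I also wonder about the thermophiles, whose GC-rich RNAs fold at temperatures the chosen parameters may represent less well. That could affect their accuracy and how much a homolog helps, but the argument above holds for any sequence composition. Each target's baseline and paired prediction share the same parameters, so duplication introduces no artifact specific to either group. Switching to a separate folding program would gain nothing and could introduce differences in dangling ends or multibranch loop handling.

I see no risk of bias from the duplication. I would enter each target twice, with the same settings as the homolog runs, and score one copy's structure against the curated reference as planned.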